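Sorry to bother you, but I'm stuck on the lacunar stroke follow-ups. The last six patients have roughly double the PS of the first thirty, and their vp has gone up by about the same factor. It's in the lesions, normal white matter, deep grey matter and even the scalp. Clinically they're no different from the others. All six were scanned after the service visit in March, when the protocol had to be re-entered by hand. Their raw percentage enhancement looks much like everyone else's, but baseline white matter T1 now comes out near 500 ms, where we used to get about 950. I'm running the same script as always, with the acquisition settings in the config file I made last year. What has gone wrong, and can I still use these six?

Most likely the flip angles or TR of the T1 mapping scans changed in March, while your config still supplies the old values. The six are very probably recoverable.

Underestimating T1 by half roughly doubles calculated tissue concentration. If your input function uses an assumed blood T1, PS and vp then double everywhere, including scalp.

Compare DICOM headers from one patient before and one after the service, for both the mapping and dynamic scans.

- If flip angles, TR or any inversion times differ, rerun with the true values. Check that the series order still matches your script too.
- If those match, look for receiver gain or image scaling changing between mapping scans, and correct by that factor.
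- If neither differs, ask the physicist to check transmit calibration and RF spoiling with a phantom.

You can keep the six if white matter T1 returns to around 950 ms and vp falls into line. If the maps can't be rescued, use fixed tissue T1 values for all 36 and report results with and without these six. Don't simply halve their numbers.

Restore the original protocol before the next patient, and have the script read its settings from the headers so that any future change is caught.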